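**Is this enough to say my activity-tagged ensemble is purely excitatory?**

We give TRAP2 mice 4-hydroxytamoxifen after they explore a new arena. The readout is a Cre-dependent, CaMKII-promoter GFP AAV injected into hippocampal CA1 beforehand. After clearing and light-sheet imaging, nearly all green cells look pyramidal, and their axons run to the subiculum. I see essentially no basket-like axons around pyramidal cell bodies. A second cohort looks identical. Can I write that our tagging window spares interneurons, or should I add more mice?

More mice given that vector will not answer the question. To turn green, a neuron must take up the AAV, recombine it and express enough GFP to be seen after clearing. Your promoter favors excitatory cells, although it is not perfectly exclusive. Interneurons could have active Cre and remain invisible in every cohort.

The same thing happens with transgenic reporters. In the olfactory bulb, TRE-tdTomato-sypGFP barely shows main bulb mitral axons, making mixed tagging look specific to the accessory bulb.

Here is how to check your case. Steps 2 and 3 matter most.

1. Cross TRAP2 to a broadly expressed, Cre-dependent nuclear reporter. Tag at your usual delay and at neighboring delays, then stain for interneuron markers such as parvalbumin and somatostatin. This shows which cells recombine independently of viral uptake.
2. Put your present vector into animals in which the missing cells certainly express Cre, such as PV-Cre mice for parvalbumin basket cells. Match the titer, expression time, clearing and imaging. If their axons are barely visible there, their absence from your tagged brains is uninformative. A good result validates only the class you tested.
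3. Repeat the arena experiment with a different tracing reporter, such as Ai14 at ROSA26. Keep the driver, behavior, drug dose and timing fixed.
4. Compare each cell class across reporters in matched sections. Calculate labeled cells per millimeter of CA1, and class count divided by all labeled cells. Interneurons are a minority, so a small share alone does not mean that they are spared.
5. Believe the patterns that agree. Where just one reporter shows basket axons, accept them if they lead back to labeled interneurons, and treat the other result as a probable detection failure. In distant targets, check that fibers do not come from locally tagged cells, since Ai14 reports throughout the brain.

For now, say that this vector revealed pyramidal cells and their subicular projection, and that interneurons may also have been tagged.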